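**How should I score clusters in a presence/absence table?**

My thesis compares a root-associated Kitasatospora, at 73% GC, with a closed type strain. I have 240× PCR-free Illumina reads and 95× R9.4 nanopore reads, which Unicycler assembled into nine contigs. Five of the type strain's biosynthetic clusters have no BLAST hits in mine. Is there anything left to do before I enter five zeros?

**Best answer**

Reassemble using only your nanopore reads, for example with Canu. Unicycler begins with an Illumina graph and can inherit its holes. At extreme GC, these can swallow whole clusters, sometimes more than a tenth of the genome, even with deep PCR-free data. BLAST cannot find what was left out.

Then work through these steps.

1. Repeat the assembly with subsets of the reads to see whether size and contiguity plateau. High-GC genomes may keep improving up to around 70×.
2. Polish with your Illumina reads using Pilon. Leftover indels can hide real clusters and create false calls. Your R9.4 data need this, whereas R10.4 at about 40× or more gains little. Be wary of frameshifts in regions without uniquely mapped short reads.
3. Calculate the size excess as (long-read length − hybrid length) / hybrid length. Align the assemblies, discounting contaminants and duplicated contig ends. Added regions with normal nanopore depth but scant Illumina depth point to library bias.
4. Annotate both assemblies, because either can miss a call. Pair clusters by nucleotide alignment, as frameshifts obscure protein homology. Flag split clusters and those at contig ends before counting.
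5. Map raw long reads to the type strain and inspect all five loci. End-to-end coverage indicates presence. A lack of cluster-specific coverage supports absence, especially if reads connect the flanks.
6. Enter a zero only where the long-read assembly and raw reads both show absence. Label unresolved cases "not detected in this assembly" and give the method. The type strain may simply look richer because it is complete.

Keep the Unicycler version, since hybrids can retain small plasmids that long-read assemblies miss, and can be more contiguous when the DNA is badly fragmented.

The evidence is limited, comes largely from older chemistry, and is inconsistent between labs. Steps 3–5 will show whether your own strain is affected.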